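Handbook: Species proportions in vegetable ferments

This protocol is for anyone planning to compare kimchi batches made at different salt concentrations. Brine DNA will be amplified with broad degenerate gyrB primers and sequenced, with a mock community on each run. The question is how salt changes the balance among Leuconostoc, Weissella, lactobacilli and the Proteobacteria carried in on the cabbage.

In Firmicutes, these primers also amplify the look-alike gene parE, which can supply most of a species' reads.

1. Assign against both genes, because discarding parE cuts species unevenly and favours Proteobacteria.
2. Divide each species' gyrB plus parE, unhalved, by the sample's total for both, so that all its reads count.
3. Compare summed and gyrB-only profiles with the mock. I regard summing as sensible, though not necessarily more accurate, and Leuconostoc can stay low.
4. Mark species still severalfold off as unreliable, and compare salt treatments using the sums unless the mock favours gyrB alone.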